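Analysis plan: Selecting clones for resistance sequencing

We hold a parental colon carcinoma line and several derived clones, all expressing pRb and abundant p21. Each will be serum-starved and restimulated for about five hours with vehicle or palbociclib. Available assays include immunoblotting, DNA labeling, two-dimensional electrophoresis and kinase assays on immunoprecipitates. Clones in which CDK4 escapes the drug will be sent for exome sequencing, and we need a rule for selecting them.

Selection will depend on cellular pRb phosphorylation. Persistent activity or T172 phosphorylation in cyclin D1 precipitates will not count as escape, because both can persist in sensitive cells. The reversible inhibitor washes away during precipitation. Treatment also appears to leave active CDK4 free of p21, even though most cyclin D1-CDK4 is p21-bound beforehand. Cyclin and p21 precipitates therefore cannot substitute for each other.

1. We will use a DNA-labeling time course to confirm that each clone is in G1 at harvest.
2. We will titrate palbociclib in the parent, including 250 nM, and fix a dose that suppresses the whole-lysate ratio of phospho-T826 to total pRb. Each clone's ratio will be compared with its own vehicle control.
3. Every lysate will be split among cyclin D1, cyclin D3 and p21 precipitations. We will measure activity, CDK4, cyclin and p21 in each.
4. On two-dimensional gels, we will divide the most acidic CDK4 form, which carries phospho-T172, by total CDK4. We will also calculate activity per recovered CDK4 and report recovery, since ratios conceal redistribution.
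5. Cultures given roscovitine throughout stimulation will test whether we can detect a loss of cyclin-bound T172 phosphorylation.
6. We will deplete p21 from treated lysate and precipitate cyclin D1 from the supernatant. Active kinase should remain there if the proposed redistribution is correct.

Clones that reproducibly retain cellular phospho-pRb at the fixed dose will be sequenced as candidates. Clones that lose it will be scored as inhibited, however active their cyclin precipitates are. Reduced phosphorylation and activity in p21 precipitates will support that score without deciding it, since CDK2 and CDK7 inhibition have the same effect.

The expected pattern rests on qualitative blots from a single line, and impaired p21 association remains a hypothesis. We will verify the pattern in the parent first and recheck it before extending treatment.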